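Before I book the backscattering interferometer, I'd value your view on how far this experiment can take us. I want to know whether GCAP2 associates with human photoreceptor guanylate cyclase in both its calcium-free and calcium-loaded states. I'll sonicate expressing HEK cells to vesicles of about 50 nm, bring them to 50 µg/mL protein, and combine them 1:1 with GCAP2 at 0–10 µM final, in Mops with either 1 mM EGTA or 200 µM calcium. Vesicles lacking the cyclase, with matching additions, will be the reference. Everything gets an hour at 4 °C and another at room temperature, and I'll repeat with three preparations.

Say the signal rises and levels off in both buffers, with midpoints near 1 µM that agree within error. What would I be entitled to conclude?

The first thing to check is whether anything runs out, since a plateau can reflect titration of sites. After mixing, you have 25 µg/mL protein. If the cyclase is roughly 1–5% of that, at about 120 kDa, it supplies 2–10 nM sites, at least a hundredfold below your midpoint. Free GCAP2 therefore stays close to the amount added. Calcium also holds up: 10 µM GCAP2 binds about 30 µM, leaving ample excess at 200 µM, while 1 mM EGTA overwhelms micromolar contamination.

Timing looks comfortable too. Even a slow association rate of roughly 1,000 per molar per second would, at micromolar affinity, give a relaxation time of about 17 minutes or less, against your hour at room temperature.

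The bulk signal deserves more thought. At 10 µM, GCAP2 contributes about 0.24 mg/mL, or roughly 4 × 10⁻⁵ refractive index units, far more than the bound protein's mass does. Your matched reference subtracts this, along with ordinary binding to lipid and HEK proteins. A dosing mismatch would tend to leave a linear slope or scatter, so it is an unlikely source of a similar plateau in three preparations.

You could therefore conclude that GCAP2 associates saturably with membranes in a cyclase-dependent way in both its calcium-free and calcium-loaded states, with apparent dissociation constants near 1 µM. Your top concentration gives about 90% occupancy, enough for a reasonable fit. This supports GCAP2 remaining associated while calcium switches its regulatory effect, with any affinity difference smaller than your confidence intervals can resolve. It would not establish an identical binding site, stoichiometry or activation, and direct contact would be the likeliest interpretation without being proved. Report the magnesium concentration, since the physiological activator is the magnesium-bound form. I would book the instrument.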